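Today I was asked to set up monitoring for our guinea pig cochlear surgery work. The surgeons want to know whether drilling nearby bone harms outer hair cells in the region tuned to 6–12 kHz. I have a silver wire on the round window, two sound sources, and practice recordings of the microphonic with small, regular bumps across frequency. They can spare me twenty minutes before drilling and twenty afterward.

The raw microphonic pools too much of the cochlea, so I need to saturate one region with a second tone and see what disappears. I will compute CM(probe) − CM(probe + suppressor), keeping magnitude and phase at the probe frequency.

Tone spacing will decide whether twenty minutes is enough. My instinct is to keep the tones together, but that picks out the probe's peak, where adjacent cells oppose one another electrically. The chinchilla guide value at 4 kHz is a remainder 18 dB down, requiring around 125 times the usual averaging. Those bumps promise nothing better, since so weak a component can still make 2-dB ripples.

At a ratio of 2.1, the affected currents are nearly in phase, giving about 8 dB down and 13 times the averaging. The answer then belongs to the suppressor's location. I will therefore sweep suppressors over 6–12 kHz at 55 dB SPL, with probes tracking over 2.9–5.7 kHz at 30 dB SPL from the other source.

I cannot assume guinea pigs match chinchillas. First I will time a practice run and confirm that the remainders clear the noise by 6 dB.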